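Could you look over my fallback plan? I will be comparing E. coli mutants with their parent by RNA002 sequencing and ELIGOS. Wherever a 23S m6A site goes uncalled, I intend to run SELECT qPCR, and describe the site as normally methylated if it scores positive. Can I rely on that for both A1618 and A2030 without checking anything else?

Yes, SELECT detects methylation at both sites, including A1618, which ELIGOS misses with RNA002 and Guppy in at least one wild-type strain. Use 100 ng of total RNA, normalise to a nearby unmodified A, and require amplification at least one cycle later than in unmodified or knockout RNA.

A positive result doesn't justify "normally", though. SELECT has not been shown to pick up partial loss, and a nanopore error rate close to the parent's doesn't exclude it. You could test the assay's sensitivity with mixtures of parental and knockout RNA.

Include the parent on every plate, as A1618 passes by only a small margin. Check its sequencing calls too, because which sites appear varies from lab to lab. Each parental replicate should yield a call at the mutant's depth, at least 20 reads, with no neighbouring modification explaining it, before you count a blank as evidence.

Go ahead with SELECT. Write "methylation detected" for positives, and report reduced methylation where the parent clearly passes and the mutant matches unmodified RNA.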